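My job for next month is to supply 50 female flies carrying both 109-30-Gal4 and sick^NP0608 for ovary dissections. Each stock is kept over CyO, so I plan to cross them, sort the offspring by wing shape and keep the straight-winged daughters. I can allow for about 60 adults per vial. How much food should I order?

My first calculation is one third straight-winged, half of them female, giving ten per vial and five vials. But that treats the driver as a neutral chromosome. An enhancer trap is inserted somewhere, and I need to know where before trusting a ratio.

This one is in *sickie*, the very gene affected by sick^NP0608, and it fails to complement that lethal allele. I should therefore expect few or no straight-winged flies. The failure has only been described briefly, so I can't exclude survivors, but I certainly can't promise 50.

Perhaps the driver impairs *sick*, or perhaps the chromosomes share another lethal. Neither is established, and my forecast is the same under both.

If I want to see it for myself, a small cross will do. With full viability, the chance of no straight wings among n adults is (2/3)^n, which is about 0.0003 for 20 flies.

I won't order food for the big cross. I'll put the yield down as about zero and propose crossing each Gal4 line separately to a reporter, if comparing their ovarian patterns is the aim.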